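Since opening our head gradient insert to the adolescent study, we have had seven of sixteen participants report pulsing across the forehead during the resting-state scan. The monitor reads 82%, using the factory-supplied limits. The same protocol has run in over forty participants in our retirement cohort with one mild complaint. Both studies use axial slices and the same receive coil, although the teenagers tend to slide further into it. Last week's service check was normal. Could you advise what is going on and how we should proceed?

This is most likely peripheral nerve stimulation, and my best bet is that the teenagers' deeper position and younger age together lower their thresholds. In an asymmetric head gradient, the left-right axis can stimulate the forehead and be especially sensitive to both, and it usually carries the axial EPI readout. The monitor does not account for head position or individual sensitivity, so people can feel stimulation at 82%. It is not harmful at these levels, but I would pause this protocol in adolescents while you adjust it and inform your MR safety lead.

There are three causes worth considering:

1. Head position is the easiest to fix, and a centimetre or two can matter. Put a firm spacer at the crown to match the older cohort's eyebrow position relative to the insert, and keep chin tilt consistent. Distortion and resolution loss can become limiting beyond about 2 cm outward.
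2. Age probably contributes, since younger people tend to have lower thresholds, so limits that suit retirees can be too high for teenagers. If repositioning is not enough, lengthen the echo spacing or ramps until the monitor reads about 70%.
3. Vibration can also feel like pulsing if the forehead touches the coil. Restore clearance and cushion any contact points.

The quickest check uses your existing localizers. Compare the offset from isocentre of the glabella, between the eyebrows, across cohorts, and between the teenagers who did and did not report pulsing. Then, within your ethics approval, run 30 seconds of the sequence on a few young adults at both depths, without forehead contact. If the sensation fades on moving out, position is your main remedy. If it persists at the older cohort's depth, use the gentler protocol.

Should 70% still be uncomfortable, try 60%, or test swapping the readout and phase directions to take the readout off the left-right axis. Both timing and direction affect distortion, so check coverage and image quality, update your field maps, and record the change for analysis.

When you resume, give each teenager a short trial run with the squeeze ball, ask the same neutral comfort question, and stop for pain. Send the vendor your findings too, and ask which ages and positions their limits were based on, and whether the left-right threshold was measured in the scanner, since bench values can run high.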